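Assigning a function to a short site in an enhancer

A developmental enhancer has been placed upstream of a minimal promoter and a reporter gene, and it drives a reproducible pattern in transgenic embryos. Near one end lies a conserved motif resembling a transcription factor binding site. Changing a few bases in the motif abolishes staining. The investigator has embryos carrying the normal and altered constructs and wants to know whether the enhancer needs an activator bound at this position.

Lost staining does not settle the question, because an enhancer can be silenced by substitutions at a site and still work when the whole region is removed. A locally damaged protein complex may disable the rest of the enhancer. Alternatively, the site may bind a real activator whose loss is hidden when a neighboring repressor site is deleted with it. Test the following beside the wild type.

1. Make two different substitutions in the full-length enhancer, each destroying the motif and preserving spacing. These guard against accidentally created sites, but both may cause the same local damage.
2. Make the decisive comparison by truncating past the site and its neighborhood. Use two nested endpoints, since deeper cuts can remove other inputs. Deleting only the motif may just repeat the damage. A central site requires an internal deletion, which also alters spacing.
3. Record expressing embryos out of all transgenic embryos, with pattern and strength in each tissue.
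4. If substitutions silence but truncation does not, invert roughly 50–80 bp around the site, with and without a substitution. Repeat with different breakpoints to control for junctions. Rescue supports local disruption, provided the unmutated inversion works.
5. Before dismissing activating input, especially without rescue, mutate neighboring sites alone and with the original substitution. Increased or restored expression suggests a repressor.

When substitutions and truncation both reduce expression, activating input is supported, although the truncation also removes neighbors. When only truncation does, other deleted sequence probably contributes. When neither does, look for redundant sites and repeat the substitution in an active fragment lacking them.

Evidence for inversion rescue is narrow, its mechanism is inferred, and loosely organized enhancers may behave differently. Truncation results also vary between laboratories, so test them in your own system. Finally, sequence dispensable beside a reporter may be essential for reaching a distant gene. Claims about long-range function require editing the endogenous enhancer.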